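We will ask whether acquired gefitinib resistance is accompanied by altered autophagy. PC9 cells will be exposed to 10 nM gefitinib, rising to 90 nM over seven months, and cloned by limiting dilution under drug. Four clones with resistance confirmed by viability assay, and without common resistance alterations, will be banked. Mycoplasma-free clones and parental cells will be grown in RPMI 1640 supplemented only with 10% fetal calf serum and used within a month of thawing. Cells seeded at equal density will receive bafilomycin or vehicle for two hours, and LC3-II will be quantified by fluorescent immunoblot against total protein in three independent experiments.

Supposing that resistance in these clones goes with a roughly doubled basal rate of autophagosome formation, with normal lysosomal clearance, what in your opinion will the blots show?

The LC3-II band reflects a balance between formation and lysosomal destruction. If parental cells form one unit per hour and each unit lasts roughly an hour, their standing pool is one unit, and two hours of bafilomycin raises it to about three. Doubling formation with the same clearance gives two units, rising to about six.

That proportionality could fail if the LC3-I precursor ran out during the block. The clones would have to consume their reserve, plus continuing synthesis, within two hours. This is more plausible during starvation or prolonged blockade than at basal rates in 10% serum. Bafilomycin also takes some minutes to act, but that delay trims both increments similarly.

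The clones might also regain sensitivity without gefitinib, since a month allows roughly 20 to 30 doublings. Transient drug tolerance can fade in that time, but clones that proliferated through seven months of selection are more likely to be stable. Even halving the expected difference would require about half of each culture to revert, which is unlikely across all four clones.

The blots should therefore show stronger LC3-II in the resistant clones, roughly twice the parental level, both with vehicle and with bafilomycin. Bafilomycin should increase the band in every line, and the increment over vehicle should be about twice as large in the clones. That increment is the evidence for faster formation, whereas the fold increase caused by bafilomycin should be similar in all lines.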